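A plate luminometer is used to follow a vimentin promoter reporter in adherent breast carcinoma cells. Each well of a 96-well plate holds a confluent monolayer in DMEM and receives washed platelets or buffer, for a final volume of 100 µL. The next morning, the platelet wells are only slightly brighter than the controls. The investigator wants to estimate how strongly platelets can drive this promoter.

The light is the last step in a chain: platelets reach the cells, become activated there and deliver signals that switch on transcription. A dim well can therefore reflect either unresponsive cells or poor delivery. Platelets leaving citrate buffer for DMEM meet about 1.8 mM calcium, which probably permits activation before arrival. Longer read times cannot recover that lost stimulus, and extra platelets face the same conditions.

It follows that free calcium should be lowered just before platelets enter. EGTA binds calcium one to one, which puts the starting dose near 2 mM. Cells and platelets still need some calcium, so expect a narrow peak, with induction possibly vanishing beyond 3 mM.

The amount to pipette is:

Stock volume = target concentration × final volume ÷ stock concentration.

For 2 mM in 100 µL, use 2 µL of 100 mM stock, then add platelets to 2 × 10⁷/mL.

Because the mechanism is inferred and the dose has little supporting evidence, locate the peak yourself. Cross 0, 1, 1.5, 2, 2.5 and 3.5 mM with buffer, platelets and 20 ng/mL TGF-β. Take the strongest platelet signal at which basal light, TGF-β induction and attachment remain normal.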